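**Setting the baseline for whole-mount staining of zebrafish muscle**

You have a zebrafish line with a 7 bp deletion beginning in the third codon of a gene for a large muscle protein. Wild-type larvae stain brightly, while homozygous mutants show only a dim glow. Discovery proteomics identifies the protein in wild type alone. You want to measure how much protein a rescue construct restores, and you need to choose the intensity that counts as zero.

**Likely difficulty.** The mutant may not represent zero. A transcript with such an early frameshift can escape nonsense-mediated decay and yield up to roughly 10% of normal protein, probably from a later in-frame ATG. This can happen even if that ATG lies hundreds of bases away, behind many out-of-frame ones. Discovery proteomics can miss amounts that antibodies detect. Subtracting the mutant could therefore remove real signal from every measurement.

**Remedy.** Treat the glow as possible protein until you have completed steps 4 and 5, which decide the matter.

1. Measure the transcript by qRT-PCR. Normal or raised levels keep translation plausible.
2. Find the next in-frame ATG and list the epitopes and domains its product would retain. Allow 0.11 kDa per skipped codon, a loss that may be invisible on a blot of a large protein.
3. Try additional antibodies, and check whether the glow occupies the expected muscle structures.
4. Make an independent null, preferably by deleting the gene. Confirm that the transcript is absent and that the locus has no unintended rearrangement.
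5. Stain wild-type, mutant and null larvae together, and image them identically. Add overexposed views of the normally brightest fibers. Signal present in the mutant and missing from the null indicates residual protein.
6. Using mean unsaturated intensities, calculate the residual fraction as (mutant − null)/(wild type − null). Use the null as zero for rescued larvae too. If mutant and null are indistinguishable across replicates, either can serve.

**If no null is available.** Subtract only independently measured background, such as a control without primary antibody, and report the remainder as possible residual protein. Describe the line as having strongly reduced expression.

**Limits.** The 10% ceiling comes from one large mammalian protein, and the mechanism is inferred. Your gene may leak more or not at all.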